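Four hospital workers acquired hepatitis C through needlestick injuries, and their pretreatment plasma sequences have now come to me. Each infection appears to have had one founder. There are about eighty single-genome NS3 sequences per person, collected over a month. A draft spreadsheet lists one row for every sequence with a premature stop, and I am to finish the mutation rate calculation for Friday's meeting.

Adding up the rows would mistake any inherited copies for fresh mutations. Stop-bearing genomes can persist, and if a quarter of my rows were extra copies, the rate would come out a third too high. Among eighty genomes, ordinary errors should almost never produce the same stop twice.

Editing can do so, however, so I will start by checking tryptophan codons for excess APOBEC3-context guanine-to-adenine changes. Any affected class of sites gets its own rate, with matches joined only if descent is supported.

For everything else, I will verify the stops against each worker's founder consensus and keep one row per worker, position and substitution over the whole month. Those rows give N. All sequences, including identical ones, still contribute their possible stop-creating substitutions to T. Then μ = 3N/T per nucleotide per cycle, assuming no substitution bias.

On Friday I will show the exact Poisson interval, the repeated stops and the all-rows estimate. I will also explain that hidden inheritance and reverse transcription errors probably leave some upward bias.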